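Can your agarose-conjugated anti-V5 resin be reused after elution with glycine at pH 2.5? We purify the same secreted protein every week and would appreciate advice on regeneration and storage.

Yes, covalently coupled anti-V5 agarose can generally be reused after glycine elution, and purifying the same protein each time is the ideal case. Several cycles is a reasonable expectation, although lifetime depends on the antibody and your medium, so check the product sheet for any stated limit.

Keep acid exposure short, ideally under 10 to 15 minutes in total. Elute with about five bed volumes of 0.1 M glycine at pH 2.5, collecting into 1 M Tris at pH 8.5 (roughly one tenth of the fraction volume). Strip with another two or three bed volumes, then immediately wash with at least ten of PBS or TBS, until the effluent is neutral.

Store the resin at 2 to 8°C as a 50% slurry in PBS with 0.02% sodium azide, and wash out the azide before use. Do not let it freeze or dry, and avoid sodium hydroxide, reducing agents and SDS, which damage the antibody.

Spinning and filtering the medium at 0.45 µm and checking that its pH is near neutral will help performance. If serum proteins build up, add a wash with 0.5 M NaCl. Blot the input and flow-through each week, and replace the resin when breakthrough rises at a comparable load. If capacity falls quickly, V5 peptide elution is gentler, although slower, and the resin still needs a brief acid strip afterwards.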